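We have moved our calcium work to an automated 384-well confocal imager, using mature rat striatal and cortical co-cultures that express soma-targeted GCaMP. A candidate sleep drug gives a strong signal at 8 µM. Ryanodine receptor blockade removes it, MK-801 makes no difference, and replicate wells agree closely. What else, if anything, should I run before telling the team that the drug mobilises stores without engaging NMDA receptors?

Your sensor reports mainly from somata, where store release can dominate while NMDA receptors admit calcium unseen, probably along dendrites. More wells cannot fix that. Repeat with an untargeted indicator, scoring neurites, somata and all cellular area separately at roughly 3, 8 and 25 µM, with each blocker, both and neither. Back up any negative MK-801 result with ten-minute ⁴⁵Ca uptake, subtracting vehicle or blocker-only counts as appropriate. If MK-801 reduces the evoked uptake, NMDA receptors are involved. For now, tell the team only that the somatic signal requires stores.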